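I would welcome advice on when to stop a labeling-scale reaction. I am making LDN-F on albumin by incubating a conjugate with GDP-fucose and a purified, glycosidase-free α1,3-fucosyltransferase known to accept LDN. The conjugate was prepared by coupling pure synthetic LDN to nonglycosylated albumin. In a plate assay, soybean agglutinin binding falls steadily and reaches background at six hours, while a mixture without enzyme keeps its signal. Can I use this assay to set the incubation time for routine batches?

Take the time at which the lectin signal settles at background as your endpoint, and add a modest margin. In your reaction, falling binding is a sound indication that LDN is becoming LDN-F.

That reading becomes unreliable when some chains can lack GalNAc. In plants expressing hybrid FucT9a, for example, fucosylated terminal GlcNAc accumulates and is just as invisible to the lectin as LDN-F. Your starting material is pure synthetic LDN on a carrier with no other glycans, so every chain begins with GalNAc, and nothing in the tube removes it. You can proceed with an ordinary time course.

1. Set up the reaction at the conjugate, enzyme and GDP-fucose concentrations you intend to use routinely, with the donor in excess over LDN groups. Run the mixture without enzyme beside it.

2. Withdraw samples at the start and every two hours through ten hours, stopping them all in the same way.

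3. Coat replicate wells with equal amounts of protein. Include unconjugated albumin as the blank, and a dilution series of starting conjugate to show the assay's working range and detection limit.

4. Subtract the blank, then divide each reading by the blank-corrected reading of the matching sample without enzyme. Plot this remaining signal against time.

5. Find the first two consecutive samples that are indistinguishable from the blank, and adopt the later time. If your present curve repeats, that will be eight hours.

6. Run production batches for that long, remove the enzyme and free nucleotides, and test each finished batch against the starting conjugate on one plate.

Record the product as LDN-F conjugate with residual LDN below the detection limit of the lectin assay. Repeat the time course whenever you change the enzyme lot or the amount of LDN coupled to the albumin.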